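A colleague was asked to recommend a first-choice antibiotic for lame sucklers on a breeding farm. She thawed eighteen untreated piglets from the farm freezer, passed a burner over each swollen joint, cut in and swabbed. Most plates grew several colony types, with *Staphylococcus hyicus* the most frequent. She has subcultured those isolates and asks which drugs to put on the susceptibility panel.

The panel should wait, because these isolates may have come from the skin. A quick flame can spare bacteria in hair and creases, and the blade carries them inward. *S. hyicus* causes arthritis but also lives on healthy pigs, so she risks choosing a drug for a bystander.

She should thaw more untreated piglets cold and sample before opening body cavities. The key change is to wipe the cleaned skin with 70% alcohol before flaming. Once it has dried and the bottle and wipes are well away, she should flame for 2–4 seconds, cut with a fresh sterile blade and swab the lining without touching the wound edges. In each piglet, a normal-looking opposite joint goes first as a control, followed by the two worst.

Alcohol may roughly halve mixed cultures, though the evidence is limited, so she should track the fraction still mixed. Isolates deserve testing when they grow pure, in at least moderate amounts, from damaged joints and belong to a pathogenic species that is much rarer in controls.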